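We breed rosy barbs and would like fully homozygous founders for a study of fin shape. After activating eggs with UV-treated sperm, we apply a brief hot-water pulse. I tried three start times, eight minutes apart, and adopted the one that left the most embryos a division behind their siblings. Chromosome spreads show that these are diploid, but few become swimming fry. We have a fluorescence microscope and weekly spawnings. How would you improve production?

Choose the start again, this time by the health of the fry. Your stalls and spreads establish doubling, which is a separate outcome from tolerating heat. In zebrafish, tolerance peaks for about two minutes between pronuclear fusion and first prophase. Starts eight minutes apart could easily miss such a window.

Whether barbs share it is unproven, so treat the stage as a candidate and do not borrow the zebrafish time of 18 minutes at 28 °C.

First, fertilize synchronously at a constant temperature and fix unheated samples every two minutes until cleavage. Label DNA, α-tubulin and γ-tubulin to see when fusion finishes.

Next, pulse sibling batches at intervals of two minutes or less around that point. Include your current setting, leave pulse temperature and duration unchanged, and repeat over several spawnings.

Finally, raise all regularly cleaving embryos that lag by one division. Record how many were treated, stalled, looked normal and inflated swim bladders. Adopt the start that consistently gives the most healthy fry per treated egg, after verifying diploidy and the absence of paternal markers.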